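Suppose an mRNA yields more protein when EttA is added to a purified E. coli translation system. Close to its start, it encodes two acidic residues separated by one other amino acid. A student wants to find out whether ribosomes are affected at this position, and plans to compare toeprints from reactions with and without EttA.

**1. Would two lanes with no band at the pair rule it out?**

No. In this system, the real site on aceB is invisible both with buffer and with active EttA. Ribosomes might drop off or pause too fleetingly to register, but the cause has not been settled.

**2. What should the student add?**

She needs a third reaction containing 5 µM EttA-EQ2, with active EttA at the same concentration in its own lane. This ATPase-deficient mutant brings out bands at motifs that the other treatments miss. Each reaction should contain 1 µM mRNA and 2 µM EttA-free ribosomes and run for 15 minutes at 37 °C.

**3. If new bands appear, which should she accept?**

The mutant also arrests ribosomes at initiation, so being new is not enough. She should locate the start signal with thiostrepton and run all three treatments on a copy with both acidic residues replaced by Asn or Gln. She should accept the band that this copy loses, even if it maps one codon beside the pair.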